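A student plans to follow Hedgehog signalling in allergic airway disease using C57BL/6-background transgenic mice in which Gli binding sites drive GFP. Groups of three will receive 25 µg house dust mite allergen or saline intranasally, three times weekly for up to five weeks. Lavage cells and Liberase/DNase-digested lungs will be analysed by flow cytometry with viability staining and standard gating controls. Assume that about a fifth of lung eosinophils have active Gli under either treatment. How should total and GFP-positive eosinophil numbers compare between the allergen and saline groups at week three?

By week three, each allergen-treated mouse will have received about nine doses, or 225 µg of house dust mite. Sensitisation takes roughly one to two weeks, so type 2 inflammation should be established. Eosinophils survive for days in inflamed lung, while dosing every two or three days sustains recruitment and the marrow increases supply. Neither depletion nor resolution is likely by then.

The reporter could conceivably alter this response through its insertion site or by competing for Gli. However, it encodes only GFP, and its added binding sites are few beside the thousands of potential genomic sites. Both groups carry it, and it would have to nearly abolish a severalfold response to change the comparison, which is unlikely.

Eosinophil autofluorescence could blur the GFP boundary, but a gate set on eosinophils from reporter-negative mice handles this. GFP's half-life of roughly a day means that it reports recent activity, which should not hide a large difference in cell numbers.

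Both total and GFP-positive eosinophils should therefore be markedly higher with allergen, by about the same factor. As rough estimates, saline lungs might yield 100,000 eosinophils, including 20,000 GFP-positive cells, against 500,000 to 2 million with allergen, including 100,000 to 400,000 GFP-positive cells. Lavage should show a greater fold increase because saline airways contain almost no eosinophils. The positive fraction in lung stays near 20%, so the rise reflects eosinophil accumulation and does not show stronger Hedgehog signalling per cell.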